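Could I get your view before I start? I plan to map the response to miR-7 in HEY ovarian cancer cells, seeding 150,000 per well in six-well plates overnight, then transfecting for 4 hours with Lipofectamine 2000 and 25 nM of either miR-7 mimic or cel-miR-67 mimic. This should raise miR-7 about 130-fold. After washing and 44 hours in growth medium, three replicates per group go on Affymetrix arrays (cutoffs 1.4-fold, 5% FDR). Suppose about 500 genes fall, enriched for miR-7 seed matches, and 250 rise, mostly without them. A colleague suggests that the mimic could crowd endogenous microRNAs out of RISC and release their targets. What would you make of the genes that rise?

The array only tells me how abundant each transcript is in miR-7 cells relative to cel-miR-67 cells. A gene can therefore appear to rise because it went up with miR-7 or because it went down with the control.

I take the crowding idea seriously, since Argonaute is finite and transfected duplexes can compete with resident microRNAs. But if miR-7 had no specific effects and simply occupied RISC, what would I see? The control is also a loadable duplex at 25 nM, so it should release much the same targets, and the ratios would stay near one. To explain 250 genes, miR-7 would have to outcompete the control enough to leave differences of 1.4-fold. Loading can vary with sequence, but that is a lot to ask when partial loss of a microRNA usually shifts its targets only slightly. The 130-fold rise doesn't establish saturation either, because it depends on the starting level and includes mimic stranded in endosomes.

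Could the control be repressing transcripts through its own seed? That might supply a few apparent rises, but it would leave a recognisable enrichment for its seed matches, and I wouldn't expect it to dominate. Meanwhile, 500 genes have fallen, probably including transcription factors and signalling components, and the cells have had two days to respond. That is ample to raise 250 others, which would have no reason to carry miR-7 sites.

I would read the rising genes as mostly indirect, downstream consequences of miR-7 activity at this dose, and go ahead as planned. Once you have the arrays, you can check their 3′ UTRs for sites matching cel-miR-67 and the abundant HEY microRNAs, against unchanged genes of similar expression and UTR length. Strong enrichment for the endogenous sites would reopen your colleague's explanation, but I expect crowding to be a minor contributor.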